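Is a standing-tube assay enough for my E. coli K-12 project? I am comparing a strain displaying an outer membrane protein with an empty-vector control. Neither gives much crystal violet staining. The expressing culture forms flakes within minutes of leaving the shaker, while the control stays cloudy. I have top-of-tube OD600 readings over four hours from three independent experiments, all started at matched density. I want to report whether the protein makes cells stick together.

Yes, it is. Settling can mislead when neither strain visibly clumps, because some proteins hold cells together only after forced contact. In that case, you would pellet the cells and follow the intact pellet's dispersal under gentle rolling before claiming no effect. Your strain already forms flakes in suspension, so settling captures its behavior.

Calculate percent settled as 100 × (1 − final OD/initial OD), and compare strains using independent experiments as replicates. If the numbers confirm what you see, report that expression promotes aggregation. Present the staining separately.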